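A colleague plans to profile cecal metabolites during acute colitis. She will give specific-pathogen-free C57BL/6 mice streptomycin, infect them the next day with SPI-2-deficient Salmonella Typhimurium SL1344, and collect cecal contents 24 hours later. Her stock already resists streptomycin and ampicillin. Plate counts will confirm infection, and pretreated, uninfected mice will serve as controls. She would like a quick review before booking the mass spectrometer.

She risks profiling a gut that is full of Salmonella but hardly inflamed. With this mutant, streptomycin yields roughly a hundredth of the day-one fecal lipocalin-2, an inflammation marker, that ampicillin does. The gap depends on the microbiota, and my bet is that it comes down to which commensals each drug spares. Plate counts cannot reveal the problem, so she should also measure lipocalin-2 before infection and at harvest. She should replace streptomycin in every group, controls included, with one 20 mg oral gavage of ampicillin, 24 hours before infection.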